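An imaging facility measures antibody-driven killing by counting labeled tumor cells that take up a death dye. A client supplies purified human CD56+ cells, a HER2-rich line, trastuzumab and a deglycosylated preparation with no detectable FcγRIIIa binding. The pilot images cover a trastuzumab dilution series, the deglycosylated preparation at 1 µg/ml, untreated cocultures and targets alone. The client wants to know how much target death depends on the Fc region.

**1. What is the usual calculation, and why can it fail?**

Analysts usually subtract death in the deglycosylated wells, assuming that undetectable binding means no activity. However, primary NK cells are sensitive enough to respond to antibodies that look inactive in binding and NK92 assays. The control may have a curve shifted about 200-fold rightward, reaching around 40% of the parent's killing at 1 µg/ml. Subtracting it discards real activity and can make low doses negative, whether death is read by camera or by label release.

**2. How should the facility run and analyze the experiment?**

Rest the CD56+ cells overnight. Within each donor, titrate both antibodies in tenfold steps from 0.0001 to 1,000 ng/ml, using five effectors per target for three hours. Include targets alone, fully killed targets, cocultures without antibody and antibody-treated targets without effectors.

Convert dead-target fractions to specific death with 100 × (sample − targets alone)/(fully killed − targets alone). Subtract the specific death of the no-antibody coculture from both series.

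Fit four-parameter logistic curves, checking that the parent has both plateaus and that the control falls to baseline at low doses. Compare log EC50 differences and ratios of maxima within donors. For a control that is still climbing, report top-dose death and the concentration shift at equal killing.

**3. What can be concluded if the control kills?**

It is active at those doses with these effectors, but the cause remains open. Many weak Fc contacts might act together on a coated cell, although this is unproven. About 0.5% glycosylated contaminant could produce a similar shift, so check purity. Use CD16 blockade or F(ab')2 fragments to test Fc dependence. The expected sizes come from a single antibody and target line, so the client's own curves must settle where the control is silent.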